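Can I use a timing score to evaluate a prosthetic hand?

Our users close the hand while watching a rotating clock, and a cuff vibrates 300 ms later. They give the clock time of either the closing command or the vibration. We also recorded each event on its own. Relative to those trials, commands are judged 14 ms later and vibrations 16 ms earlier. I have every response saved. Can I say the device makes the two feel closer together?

Best answer: Not from those averages. Timing the wrong event occasionally moves both means inward by roughly the error rate times the delay. At 300 ms, slipping on 5% of trials gives 15 ms with perception unchanged.

Keep all responses, measured from the command. For each user, fix two normal distributions from the single-event trials, adding 300 ms to the vibration's mean. Fit a mixture drawing from the wrong distribution with probability p. Compare its AIC with a null model (p = 0) and causal-inference models, where events attract when they seem causally linked. Then see whether your shift survives without the users whom the mixture fits best.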